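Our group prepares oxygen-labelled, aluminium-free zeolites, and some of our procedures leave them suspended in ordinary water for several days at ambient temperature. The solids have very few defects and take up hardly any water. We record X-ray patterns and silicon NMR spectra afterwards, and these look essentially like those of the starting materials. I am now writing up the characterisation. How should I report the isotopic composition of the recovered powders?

Quoting the starting enrichment could overstate the true value by as much as twofold. Small amounts of water enter even hydrophobic frameworks with no detectable silanols, and silicon–oxygen bonds break and re-form, exchanging oxygen within hours. Your two checks report on structure, which can survive this process.

For a week of stirring, expect an exchanged fraction, f, of roughly a tenth for FER, a third for MFI and up to half for CHA. About 1 − f of the label remains. These guides rest on few preparations, and the losses are inferred from uptake. Do not scale them linearly with time, because exchange can level off.

Report a measured value instead. For 17O, dry and weigh each powder, record a short-flip-angle MAS spectrum, and compare intensity per milligram with a never-wetted standard of known enrichment. Allow several percentage points of uncertainty. Calculate f = (x − x0)/(xw − x0), where x0 and x are the initial and final framework isotope fractions and xw is that of the excess water. In future, use unlabelled solids for aqueous procedures wherever possible.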